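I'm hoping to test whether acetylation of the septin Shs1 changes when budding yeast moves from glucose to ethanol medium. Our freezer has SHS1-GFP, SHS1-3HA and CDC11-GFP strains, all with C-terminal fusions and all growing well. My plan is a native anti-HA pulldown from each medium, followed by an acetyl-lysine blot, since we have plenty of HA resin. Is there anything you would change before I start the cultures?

Use CDC11-GFP with anti-GFP beads, and read the untagged Shs1 that comes along. C-terminal GFP greatly weakens Shs1's acetyl signal, and triple-HA apparently does too, so your plan could miss it in both media despite good growth.

Wash with 300 mM sodium acetate and 0.5% NP-40, then separate Shs1 from Cdc3 on a 7.5% gel. For each medium, divide the band's acetyl signal by the Shs1 recovered. The HA evidence is less certain because poor recovery could contribute, so compare that strain's ratio with the untagged one before using it.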